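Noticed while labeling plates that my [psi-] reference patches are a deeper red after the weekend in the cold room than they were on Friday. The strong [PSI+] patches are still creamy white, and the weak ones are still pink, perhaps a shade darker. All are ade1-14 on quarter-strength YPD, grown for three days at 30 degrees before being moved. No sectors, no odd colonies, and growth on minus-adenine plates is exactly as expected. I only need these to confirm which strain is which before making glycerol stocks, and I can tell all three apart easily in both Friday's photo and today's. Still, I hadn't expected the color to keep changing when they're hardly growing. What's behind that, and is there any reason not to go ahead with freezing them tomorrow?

Go ahead and freeze them tomorrow, as this deepening is normal. In ade1-14 [psi-] cells, adenine synthesis stalls at an intermediate that is converted to red pigment in the vacuole. Pigment formation and oxidation continue in the cold without much growth, which is why people often refrigerate plates to sharpen the colors.

Strong [PSI+] cells read through the premature stop codon well enough to stay creamy white. Weak variants read through less, so a slightly darker pink fits too.

Take cells from the patches, or from a fresh overnight YPD culture, into 15 to 20 percent glycerol and store at minus 80. Keep both photos with the stock records, noting the time in the cold, so you can compare like with like when you revive them.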